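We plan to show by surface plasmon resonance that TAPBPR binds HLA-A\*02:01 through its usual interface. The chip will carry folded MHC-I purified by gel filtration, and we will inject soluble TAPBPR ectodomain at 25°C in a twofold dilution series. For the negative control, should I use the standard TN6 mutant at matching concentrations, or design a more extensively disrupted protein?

You would be trusting a small change to give no signal, which fails when circumstances favour a surviving interaction. A mutated binding motif tethered to its target, for example, can still block it, probably through high local concentration. TN6 has its own such trouble: overexpressed at full length in tapasin-knockout cells, it rescues surface HLA-A\*02:01, probably by chaperoning nascent molecules. There it needs an anchor that takes it to the surface before it reads negative.

Your chip, however, offers only folded MHC-I, with no nascent chains and no tether between the partners. Binding to that form is exactly what TN6 has lost. Use TN6, in the same dilution series as wild type.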